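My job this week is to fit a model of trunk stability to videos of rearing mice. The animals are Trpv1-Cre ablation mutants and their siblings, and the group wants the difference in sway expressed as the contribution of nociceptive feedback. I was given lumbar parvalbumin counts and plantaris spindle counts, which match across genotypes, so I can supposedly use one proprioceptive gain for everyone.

Fixing that gain would charge any proprioceptive deficit to nociception. This driver recombines embryonically in some back muscle proprioceptors, which differ molecularly from limb ones. Plantaris misses them, and lumbar totals dilute them roughly tenfold.

Before fitting, I will request three sibling comparisons: parvalbumin/Runx3 cells per T6-T9 ganglion, absolute numbers of innervated erector spinae spindles and tendon organs, and VGLUT1 boutons on median versus lateral column motor neurons. Loss is possible but unproven. If those back measures are reduced, I cannot assume a shared gain or attribute the sway to nociception alone.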